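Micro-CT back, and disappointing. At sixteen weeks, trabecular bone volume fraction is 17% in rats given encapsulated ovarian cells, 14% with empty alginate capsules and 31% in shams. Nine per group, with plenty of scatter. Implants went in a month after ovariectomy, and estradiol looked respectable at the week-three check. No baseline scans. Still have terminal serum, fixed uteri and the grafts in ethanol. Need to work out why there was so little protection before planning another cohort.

My best bet is that the grafts faded after week three, on top of bone already lost before implantation.

1. Test graft failure first by running terminal estradiol from all groups on one plate and comparing uterine weight and epithelial height. Fixed weights are fine if handled alike. Low estradiol and atrophic uteri would support it. Then section the grafts for H&E and aromatase. Dead cores call for smaller capsules or fewer cells in each, fibrosis for cleaner alginate or a different coating, and healthy cells lacking aromatase for fresher, minimally cultured granulosa cells. Some calcium-gelled grafts, though not all, fade from the second month despite viable cells, possibly through calcification. If you used calcium, add von Kossa on undecalcified sections. Deposits would justify trying strontium, with matching empty capsules because strontium itself affects bone.
2. Treatment may have started too late, since trabecular bone falls quickly in the first month and estrogen preserves it much better than it rebuilds it. Well maintained uteri with few, widely spaced trabeculae would favor this. Implant at ovariectomy or within a week.
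3. Output may have been steady but inadequate, as rat estradiol immunoassays can overread. Unchanged estradiol with only partly stimulated uteri would justify more cells.

With that scatter, 17% versus 14% doesn't establish any protection, so plot each rat's bone fraction against uterine weight to look for responders.

If the results are ambiguous, pilot immediate versus delayed implantation with baseline scans, weekly serum estradiol and an estradiol-treated positive control. Weekly vaginal smears will cheaply show when a graft stops working, but can miss a partial decline.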